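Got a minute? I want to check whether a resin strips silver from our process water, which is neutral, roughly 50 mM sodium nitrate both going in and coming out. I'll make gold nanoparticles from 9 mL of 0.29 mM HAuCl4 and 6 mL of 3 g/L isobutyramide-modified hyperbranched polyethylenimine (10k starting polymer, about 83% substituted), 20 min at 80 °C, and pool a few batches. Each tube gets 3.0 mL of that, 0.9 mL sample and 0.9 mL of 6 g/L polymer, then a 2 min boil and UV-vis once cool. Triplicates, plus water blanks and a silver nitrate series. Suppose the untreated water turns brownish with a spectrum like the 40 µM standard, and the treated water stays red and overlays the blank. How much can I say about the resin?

The polymer's amines reduce silver ions on heating, and the metal deposits on the gold particles. That adds absorbance at roughly 400 to 420 nm and turns the red suspension brownish, so your untreated sample is behaving as silver should.

The thing I'd think about is the sodium nitrate, because your blanks are plain water and salt can change the colour of gold colloids by aggregating them. However, 0.9 mL in a total of 4.8 mL brings 50 mM down to about 9 mM, which is mild for particles protected by a thick polymer coat in excess polymer. Aggregation would also shift the colour towards purple or blue and add absorbance at long wavelengths, which wouldn't match a silver standard. Best of all, the treated water contains the same nitrate and overlays the blank, so the salt isn't generating colour. Nor is it hiding silver: nitrate doesn't precipitate or appreciably complex it, and the untreated water responds well in that same background.

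Pooling the batches gives every tube the same particles, and the triplicates show how small a difference you can resolve. Provided the standards went in as 0.9 mL portions and are labelled by their concentration before mixing, the match means about 40 µM silver in the feed, or roughly 4.3 mg/L. For the treated water, calculate a detection limit from three times the standard deviation of the blanks divided by the calibration slope. That sets the removal you can quote. A limit of 2 µM, for example, would support at least 95%.

You can say that the resin strips silver from this water under the conditions tested, taking it from about 40 µM to below your assay's detection limit.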